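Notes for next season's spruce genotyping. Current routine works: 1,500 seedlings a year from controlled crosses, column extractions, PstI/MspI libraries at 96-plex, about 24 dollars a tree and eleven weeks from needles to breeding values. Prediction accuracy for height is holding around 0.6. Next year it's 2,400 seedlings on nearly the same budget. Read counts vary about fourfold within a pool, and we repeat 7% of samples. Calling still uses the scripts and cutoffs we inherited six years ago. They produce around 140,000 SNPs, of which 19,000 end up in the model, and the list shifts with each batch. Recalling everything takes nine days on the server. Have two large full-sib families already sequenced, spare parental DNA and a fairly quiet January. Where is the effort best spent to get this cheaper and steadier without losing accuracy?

My best investment is a fixed SNP list, followed by more even pools. The budget allows about 15 dollars a tree, so January goes to testing what I can cut.

1. Freeze a panel from the 19,000 useful SNPs, keeping those that call reliably across batches and inherit correctly in both families. Retain sites informative in other crosses. Calling only new samples at those sites ends the nine-day reruns. Before freezing, test the inherited cutoffs: within each family, sort all called sites into Mendelian classes by heterozygosity and allele frequency, and weigh each class's errors against usable calls. Include apparently monomorphic sites (heterozygosity under 0.2), where false heterozygotes can create spurious SNPs even at strict genotype quality cutoffs.

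2. Downsample both families to a half and a third of their reads, impute using the pedigree and genotype likelihoods, and compare accuracy within families. Sequence the spare parental DNA to 20 to 30x to support imputation. If half holds up, pilot 192-plex.

3. Normalise DNA by fluorescence and rebalance pools from a shallow run, aiming for a twofold spread. Otherwise, higher plexing will push repeats above 7%.

4. Try one plate of bead or CTAB extractions against columns, checking digestion because needles carry inhibitors.

I should itemise the 24 dollars first, since halving sequencing only saves the full nine if it currently costs 18. If the pilot can't reach 15, I'll get quotes for a targeted panel of a few thousand SNPs and test that density on existing data.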